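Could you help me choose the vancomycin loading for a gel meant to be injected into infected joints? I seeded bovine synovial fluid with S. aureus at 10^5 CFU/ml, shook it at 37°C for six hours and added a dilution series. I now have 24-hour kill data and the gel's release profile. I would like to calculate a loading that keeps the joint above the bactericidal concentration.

Every culture was dosed at six hours, so your target concentration probably describes only 5–30 µm aggregates. Joints can also contain visible clumps, which take about nine hours in this system and may need a different concentration. Timing is inconsistent between laboratories, so first follow an untreated culture by eye and confocal microscopy. Then repeat the dilution series twice, once while aggregates are microscopic and once after clumps appear. Disperse samples before counting, and find the concentration killing 99.9% of each load at dosing. Base your provisional loading on the higher value.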